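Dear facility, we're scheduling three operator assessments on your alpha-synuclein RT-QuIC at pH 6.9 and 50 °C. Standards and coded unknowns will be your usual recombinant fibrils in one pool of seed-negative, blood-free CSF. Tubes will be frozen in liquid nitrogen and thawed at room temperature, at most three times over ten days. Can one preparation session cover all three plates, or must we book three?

Donor variation would normally come up first, but a single pool gives every tube the same background. Reusing calibrators does raise the question of whether handling will change their potency between plates. For these fibrils that happens in water, where one freeze-thaw cycle can markedly shorten lags and five shorten them more, chiefly at low doses and probably through fragmentation. Such standards make unknowns read low.

Your diluent is CSF, however, in which the same seeds show no obvious change through five cycles under these conditions. CSF can itself speed or inhibit the reaction, which is why comparisons across donors need spike tests and stay approximate, but your standards and unknowns share that effect equally. Book one preparation session, reuse the tubes as planned, and read each plate's unknowns from its usual fit of lag against log concentration.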